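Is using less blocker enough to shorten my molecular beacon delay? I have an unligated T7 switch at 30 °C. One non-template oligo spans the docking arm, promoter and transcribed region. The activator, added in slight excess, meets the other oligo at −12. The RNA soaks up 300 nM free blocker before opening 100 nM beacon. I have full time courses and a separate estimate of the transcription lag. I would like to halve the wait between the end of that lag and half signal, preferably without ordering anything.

A nick at −12 slows a T7 promoter markedly when it lies in the non-template strand, roughly doubling response times at 30 °C. Your non-template strand is a single oligo, so your nick is in the template strand. That is already the fast arrangement, and you can go ahead and reduce the blocker.

Use the usual estimate:

Half-response time = lag + (free blocker + half the beacon concentration)/RNA production rate.

At present, you need 300 + 50 = 350 nM RNA to reach half signal. Halving the wait after the lag means needing only 175 nM. The beacon still accounts for 50 nM, so use 125 nM free blocker.

Keep the gene, activator, polymerase batch and enzyme concentration unchanged, and run the old and new mixtures side by side. Include an activator-free well, since less blocker will absorb less background RNA. Read the halfway crossings from the curves. The calculation assumes steady transcription and fast one-to-one binding, so you may need a small adjustment, but you have no reason to swap strands.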